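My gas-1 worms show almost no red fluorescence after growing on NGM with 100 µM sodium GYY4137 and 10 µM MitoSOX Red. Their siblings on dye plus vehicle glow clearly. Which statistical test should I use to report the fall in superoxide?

Hold off on statistics, because GYY4137 can quench MitoSOX on the plate and imitate superoxide suppression. Evidence for this is limited, so check it in worm-free plates and in buffer containing a superoxide source. Calculate (dye with donor − donor alone) / (dye with vehicle − vehicle alone). A ratio reliably under one makes your comparison untrustworthy. Then pilot treating and staining separately: grow the worms without dye, wash them three times in M9, and stain both groups in darkness on identical donor-free plates containing 10 µM MitoSOX.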